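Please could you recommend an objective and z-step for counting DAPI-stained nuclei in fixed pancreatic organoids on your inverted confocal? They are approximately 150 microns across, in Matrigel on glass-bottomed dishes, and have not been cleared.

I'd use a 25x to 40x water immersion objective with an NA around 1.0 and at least 0.5 mm working distance, and take 1 micron z-steps. That gives several sections through each nucleus. A 30x silicone objective is also excellent if available, while a dry 20x/0.75 with 1.5 to 2 micron steps will do for rough counts. Avoid oil, which loses resolution quickly in aqueous samples.

Start with 405 nm excitation, a pinhole of 1 Airy unit and pixels of 0.3 to 0.4 microns. Check that the dish has number 1.5 glass, adjust the correction collar, and choose organoids near the bottom, since the Matrigel beneath them uses up working distance.

Depth will be your main limit. In uncleared tissue, DAPI often becomes hard to segment beyond 50 to 80 microns, although hollow organoids do better. Take one full stack, increasing laser power with depth, and inspect the side view. If the far nuclei are still distinct, count in 3D with Cellpose or StarDist and check a small region by hand.

If they blur together, clear in fructose-glycerol, ideally overnight, and use a glycerol or silicone objective. Otherwise, count a consistent depth and report it as a partial count.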